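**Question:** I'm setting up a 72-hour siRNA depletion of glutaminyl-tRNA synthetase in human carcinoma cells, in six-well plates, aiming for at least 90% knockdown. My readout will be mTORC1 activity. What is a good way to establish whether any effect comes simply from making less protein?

**Best answer:** You're asking about a rate after days in which cells can adjust. Convenient readouts mostly give pool sizes, and pools respond to demand as well as supply. When hydroxyurea slows replication in the microbe *Sulfolobus*, most DNA precursors rise relative to RNA precursors, probably just because fewer get used.

Your convenient pool would be short-lived REDD1, supplied by translation and drained by degradation. It could make a badly impaired culture seem fine. In fact, your knockdown can reduce synthesis by around 70% with no fall in REDD1 and no rise in eIF2α phosphorylation. The explanation isn't known, but those blots can't exclude a severe defect.

Instead, pulse with [³⁵S]methionine/cysteine for two hours at your endpoint, in nutrient- and serum-replete medium. Count acid-precipitable label per cell, subtract a cycloheximide-blocked background and divide by the similarly corrected non-targeting value. Repeat for any other synthetase you target.

If incorporation is down, find cycloheximide doses spanning that loss and maintain them for 72 hours, changing drug and medium daily. Check whether mTORC1 responds as it does to knockdown, and verify with lactimidomycin.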